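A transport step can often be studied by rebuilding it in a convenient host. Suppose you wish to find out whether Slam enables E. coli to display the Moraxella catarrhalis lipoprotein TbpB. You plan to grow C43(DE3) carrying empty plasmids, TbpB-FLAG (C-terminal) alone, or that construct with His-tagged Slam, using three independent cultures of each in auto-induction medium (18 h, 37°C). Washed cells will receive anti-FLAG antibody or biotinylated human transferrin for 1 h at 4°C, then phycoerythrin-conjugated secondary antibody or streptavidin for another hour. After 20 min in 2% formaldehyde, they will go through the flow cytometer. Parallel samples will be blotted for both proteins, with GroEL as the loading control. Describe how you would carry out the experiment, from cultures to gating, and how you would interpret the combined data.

I'll follow TbpB outward. It must be exported, lipidated and carried to the outer membrane, where without Slam it should remain facing the periplasm. The blot counts all these pools, while intact cells expose only the surface one.

Could FLAG divert it? The tag is small and far from the lipid anchor, and both TbpB strains carry it, so it is unlikely to create Slam dependence. Transferrin binding independently checks folding.

Could reagents reach the periplasm instead? Slam overexpression might damage some cells, but phycoerythrin conjugates need gross breaches to enter, and fixation follows staining. A damaged minority should be distinguishable from a population shift.

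I would grow the cultures with selection for both plasmids, match cell densities, wash gently, and stain cold as planned, using iron-loaded transferrin and washing between reagents. I would include detection-only samples and check permeability on unfixed aliquots. After fixing, I would trigger on side scatter, exclude debris and clumps, set the threshold on empty-plasmid cells, and compare median fluorescence and percentage positive.

I expect both probes to stain well above background only with Slam. With Slam detected and comparable TbpB relative to GroEL, that shows Slam enables display of functional TbpB. FLAG staining alone would suggest exposed but misfolded protein.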